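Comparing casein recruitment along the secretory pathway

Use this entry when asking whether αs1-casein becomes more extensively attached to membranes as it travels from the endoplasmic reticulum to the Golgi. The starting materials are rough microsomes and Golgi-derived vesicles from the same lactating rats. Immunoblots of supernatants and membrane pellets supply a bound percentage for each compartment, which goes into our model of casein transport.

1. Exclude percentages obtained with carbonate. It leaves luminal protein behind despite saponin, DTT and 1 M KCl, and flotation does not remove it all. Unequal residues between compartments could imitate recruitment.
2. Dilute 100 µg of each fraction to 250 µl in 25 mM HEPES-KOH pH 7.4 containing 0.1% saponin, 0.3% Tween 20, 150 mM NaCl, 20 mM EDTA and 5 mM DTT. Emptying these organelles requires both permeabilisation and micelle dissociation. Do not increase the Tween, since 1% strips some bound αs1-casein.
3. Hold at 4°C for 30 minutes with protease inhibitors, then sediment for an hour at 110,000 g. Wash in 10 mM HEPES and spin again to remove released cargo.
4. Verify each compartment separately, as the advantage over carbonate is only qualitatively established. Pellets should retain calnexin but lose β-casein and protein disulfide isomerase. Float a duplicate through 60/40/10% sucrose to confirm that αs1-casein follows the membranes.
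5. Give the model 100 × pellet/(pellet + supernatant + wash), correcting for loading. Expect roughly a fifth or slightly less, and recheck extraction before interpreting much higher values.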